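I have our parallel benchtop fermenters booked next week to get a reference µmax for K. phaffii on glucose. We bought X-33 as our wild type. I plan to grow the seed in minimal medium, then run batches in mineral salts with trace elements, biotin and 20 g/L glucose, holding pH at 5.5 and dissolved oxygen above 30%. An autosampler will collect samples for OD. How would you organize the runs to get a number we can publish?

The most important change is to add histidine to the seed and the fermenters. X-33 grows without it, but slowly, because its His4 carries a damaging C557G substitution. Good oxygen and pH control will not lift that limit.

Size the addition to your biomass. Expect about 10 g/L dry cells from 20 g/L glucose. At an approximate demand of 10–15 mg per gram, you need 100–150 mg/L, so the customary 40 mg/L could run out. Add 150 mg/L filter-sterilized L-histidine after autoclaving.

Next, obtain Y-11430 (CBS7435) and publish its rate as the wild-type reference. X-33 comes with over 70 additional mutations from its parent GS115, so report it under its own name, with the supplement stated.

Assign replicate X-33 batches to 0, 150 and 300 mg/L, sample hourly, and regress ln(OD) on time over the exponential phase. Keep 150 mg/L if 300 is no faster. I cannot give you a reliable figure for the unsupplemented shortfall, so calculate it as 1 − µ(without)/µ(with). Any gap from Y-11430 that persists with sufficient histidine points to the other mutations.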